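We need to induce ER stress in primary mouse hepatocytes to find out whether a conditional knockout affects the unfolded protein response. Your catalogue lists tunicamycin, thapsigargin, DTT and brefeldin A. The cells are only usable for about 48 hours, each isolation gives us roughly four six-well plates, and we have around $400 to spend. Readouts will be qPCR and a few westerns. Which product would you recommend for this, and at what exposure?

I'd choose tunicamycin. It activates all three UPR branches and is widely used in hepatocytes, so your results will be easy to compare with published work. A few milligrams is ample and should leave money for primers or other consumables.

Make a 5 mg/mL stock in DMSO and freeze aliquots. Let the cells recover overnight, then treat with 2 µg/mL, harvesting at 6 hours for RNA and early signalling, and at 16 hours for BiP and CHOP protein. Include matched DMSO controls at both times, because isolation and culture cause stress themselves. Vehicle and drug at two times, with triplicate wells for both RNA and protein, fills your four plates. On the first isolation, compare 0.5, 2 and 5 µg/mL and pick a submaximal dose, since saturation can hide a genotype difference.

Measure spliced Xbp1, Ddit3 and Hspa5 by qPCR, and blot for phosphorylated and total eIF2α, CHOP and BiP, with phosphatase inhibitors in the lysis buffer. Use at least three mice per genotype, with littermate controls, counting each mouse as one replicate.

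If the budget allows, confirm the result with thapsigargin at 100 to 300 nM for 6 hours. Do this even if the knockout looks normal, since a single drug could reach your markers by a route that bypasses your gene. Thapsigargin is also the better first choice if your gene affects glycosylation. I'd skip DTT and brefeldin A, whose broader effects complicate interpretation.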